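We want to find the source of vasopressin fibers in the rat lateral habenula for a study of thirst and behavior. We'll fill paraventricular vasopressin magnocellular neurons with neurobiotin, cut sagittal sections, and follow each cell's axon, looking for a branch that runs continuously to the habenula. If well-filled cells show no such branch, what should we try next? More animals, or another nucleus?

Best answer. Your search assumes that every route out of the cell passes through a single trunk. When that kind of assumption is wrong, even an exhaustive inspection of the trunk gives a false negative, and more samples just repeat it.

These neurons can have two to four axon-like processes leaving the soma or proximal dendrites. A habenular projection could therefore begin as something you had dismissed as a dendrite. There is also a peculiarity of these fills: label can vanish at a myelinated tract and reappear farther on. Since the stria medullaris is a major route into the habenula, demanding continuity could make you reject a real source.

I would return to the same sections first. At 100×, catalog every origin on the soma and proximal dendrites, and pursue each process to its end before deciding what it is. Watch for long fibers of unchanging diameter and for extensive, finely beaded branching. If one disappears at the stria medullaris, search along the tract and within the habenula, distinguishing filled tubes from the dots of endogenous biotin. Photograph its origin through focus, because tracer can enter a contacting neuron's process. Draw any gap and call that connection inferred. Filling is incomplete, so report minimum counts, keeping independent axon-like processes apart from main-axon collaterals and from ambiguous beaded twigs.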